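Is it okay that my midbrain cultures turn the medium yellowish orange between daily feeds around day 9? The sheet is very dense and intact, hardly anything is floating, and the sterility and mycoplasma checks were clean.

Yes, that's normal around day 9. A dense sheet makes enough lactate to turn phenol red yellowish orange within a day, and with intact cells, few floaters and clean tests, nothing here suggests a problem.

To keep them comfortable through the densest stretch:

1. Keep feeding daily at about the same time, including weekends, because they have little reserve for a missed feed.
2. If you'd like more margin, add 25 to 50% more medium, for example 4 mL instead of 3 mL per well of a six-well plate. Keep the factor concentrations the same.
3. Add warmed medium slowly down the wall, and don't let the sheet dry while you aspirate. Thick sheets peel easily, so glance at the edges each time.
4. Stick to your scheduled replating day. High density is part of the protocol, and splitting early can disturb patterning.

I'd only do more if the medium starts going lemon yellow well before the next feed. In that case, increase the volume first, then add a second daily feed if needed. Cloudiness or a sudden rise in floaters would be a reason to repeat the sterility check.

Take a photo against white paper just before today's feed. It makes a handy reference for later runs and for anyone covering your weekends.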